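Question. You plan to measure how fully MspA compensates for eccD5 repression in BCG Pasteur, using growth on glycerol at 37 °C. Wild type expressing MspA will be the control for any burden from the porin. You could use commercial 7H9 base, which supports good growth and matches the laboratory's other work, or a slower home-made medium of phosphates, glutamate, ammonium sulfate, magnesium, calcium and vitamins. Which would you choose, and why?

Model answer. The test strain combines two changes, a leakier envelope and an impaired cell function, whereas the control has only one. When more of the surroundings can enter a cell that is less able to cope, normally harmless ingredients may become inhibitory. A control that can still cope says nothing about this.

The ingredients in question here are the trace metals of 7H9. In M. tuberculosis, its copper and its zinc each suffice to inhibit a conditional eccD5 strain expressing MspA, while its iron does not. Poor detoxification is the probable explanation. The strain lags even without repression, although wild type with MspA is unaffected. If BCG behaves similarly, which is plausible but unproven, commercial base would make complete compensation look partial.

I would choose the home-made medium, because it has neither added copper nor added zinc. Merely ordering copper-free 7H9 would leave an inhibitor in place. I would add 0.5% glycerol and 0.01% tyloxapol, with no albumin or Tween, and grow porin and empty-vector versions of both backgrounds, with and without repression, comparing them only within that medium. Should growth be too poor, I would restore ferric ammonium citrate at 40 mg/L. To settle whether BCG shares the sensitivity, I would add each metal back singly at its 7H9 concentration and look for a lag.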